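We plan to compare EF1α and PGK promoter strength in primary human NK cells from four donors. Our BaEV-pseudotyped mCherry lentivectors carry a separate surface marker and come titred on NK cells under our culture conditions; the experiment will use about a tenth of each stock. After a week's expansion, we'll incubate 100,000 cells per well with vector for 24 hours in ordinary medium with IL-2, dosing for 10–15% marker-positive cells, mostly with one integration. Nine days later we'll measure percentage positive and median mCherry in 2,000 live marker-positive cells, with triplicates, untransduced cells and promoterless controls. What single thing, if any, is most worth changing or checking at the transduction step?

The largest potential loss at this step is poor entry into primary NK cells, which often prompts people to add RetroNectin or Vectofusin-1 to BaEV vectors. Your titres, however, were measured on NK cells under your own conditions, so they already reflect that inefficiency. At 10–15% positive, each well should start with 10,000–15,000 transduced cells, five or more times what you need to record. A donor who transduced threefold less well would still give over 3,000 before any further growth, and you have enough stock for about nine more experiments. An enhancer would buy you little.

Unequal copy number could make one promoter look stronger. With random infection at your doses, though, only about 5–8% of positive cells carry more than one integration. Uneven susceptibility among NK subsets could raise that somewhat, but a small bright minority barely moves a median, and it should be similar for both vectors within a donor. Because you gate on the separate surface marker, dim mCherry cells will still be counted.

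Protein carried in with the particles, or expressed from unintegrated DNA, could matter in the first two or three days. Nine days of turnover and division should leave little of it beside continuing expression from an integrated promoter. Your untransduced cells establish autofluorescence, and the promoterless controls show how much mCherry arises from the rest of the vector. Any brief activation caused by vector exposure also has over a week to subside. Finally, a median from 2,000 cells should have a sampling error of only a few percent, well below likely donor variation.

None of these effects is likely to distort the promoter comparison appreciably, so I would run the transduction as you have planned it.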